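Watch a mouse pup sit motionless near its anaesthetized mother, and you might diagnose weak attachment. But if the bedding is perfectly clean, the pup is probably frozen by unfamiliarity. Mix in some litter from its home cage, and you give the ability a chance to appear.

Or take cultured cells treated with a splicing inhibitor. They have largely lost the capacity to build stress granules, but you can't see that loss at rest, because untreated cells have hardly any either. You must apply stress. The biology is unrelated, but each simplified test lacks something needed to reveal the answer.

Now try a budgeting problem.

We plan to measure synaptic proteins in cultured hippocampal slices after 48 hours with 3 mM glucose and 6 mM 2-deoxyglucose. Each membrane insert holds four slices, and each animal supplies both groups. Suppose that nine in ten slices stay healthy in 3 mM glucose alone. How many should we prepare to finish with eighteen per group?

Twenty, you say? That borrows a survival rate from tissue spared the challenge. Those slices are our unstressed cells, and the inhibitor may uncover a need they never displayed. Unlike home bedding, it should make matters worse, so we risk too few slices and a biased set of survivors.

In dissociated mouse hippocampal cultures, glucose that suffices alone can fail with inhibitor. At 1:2, death climbs as both sugars fall, perhaps through inadequate flux, while 10/20 mM can spare survival. Slices may differ. So pilot 10/20, 5/10 and 3/6 mM past 48 hours, with propidium iodide and glucose-matched mannitol controls. Pick a mixture that inhibits glycolysis without excess death, and divide eighteen by the healthy fraction in that mixture.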